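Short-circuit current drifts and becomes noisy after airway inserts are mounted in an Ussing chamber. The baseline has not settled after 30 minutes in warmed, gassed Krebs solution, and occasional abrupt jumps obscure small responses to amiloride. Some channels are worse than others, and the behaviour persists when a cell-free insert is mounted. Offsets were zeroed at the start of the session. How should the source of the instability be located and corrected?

The likeliest cause is a poor electrode connection, usually a bubble or shrunken agar in a salt bridge, followed by worn Ag/AgCl electrodes. Persistence with a blank insert puts the fault in the rig, and zeroing only cancels the offset present at that moment.

To locate it, mount blanks with identical buffer on both sides and watch the open-circuit voltage for ten minutes. It should hold within a few tenths of a millivolt. Wandering implicates the voltage-sensing pair, whereas trouble only under clamp suggests the current-passing pair. Blanks exaggerate current noise because their resistance is so low, so compare against your best channel. Swap bridges, electrodes and leads between good and bad channels, one at a time, and see what the fault follows.

Replace suspect bridges with 3% agar in 3 M KCl, backfill without trapping air, and store them in KCl. Clean and rechloride patchy silver wires in household bleach for 15 to 30 minutes, then rinse well. Pellet electrodes need light polishing or replacement. Leaving pairs shorted together in KCl overnight helps match them, but replace any that remain several millivolts apart.

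If the fault stays with the chamber, briefly stop the gas. If the jumps vanish, reduce the flow and keep bubbles away from the tips. Prewarming and pregassing the Krebs limits new bubbles forming there. Also clean off salt crusts and dry any leaks, which create stray current paths. If it stays with the amplifier channel, test with the dummy membrane. Continued noise points to a connector, grounding or amplifier fault, so reseat the plugs and use a single ground before arranging a service.

Before the next run, equilibrate blanks at 37°C for 20 minutes, then set the offset and fluid resistance compensation without moving the bridges afterwards. Cells should settle within about 15 to 20 minutes, ready for 10 to 100 µM apical amiloride. Add vehicle first to see how much of a small response is pipetting artefact.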